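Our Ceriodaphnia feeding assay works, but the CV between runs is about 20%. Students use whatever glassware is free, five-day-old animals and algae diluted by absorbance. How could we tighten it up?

I'd standardise the glassware first, since vessel shape can affect feeding as well as algal settling, and detergent residue suppresses feeding. At the same volume, Daphnia and Moina swim more slowly and clear less in taller, narrower vessels, and Ceriodaphnia probably do too. Set aside one set of identical vials, fill them to the same volume, and rinse them with deionised water and then medium.

Animal size is the next suspect. Five-day-old Ceriodaphnia vary in length and reproductive stage, so collect neonates within an eight-hour window, rear them at a fixed density and ration, and measure a subsample each run. If they still vary, try two-day-old juveniles, using more per vial.

Absorbance per cell also shifts as algae age. Harvest on the same day of exponential growth and check the dilution with a haemocytometer. Run the assay in the dark to limit algal growth, at a fixed temperature and duration, with three animal-free controls, and resuspend before reading.

To find the main source quickly, have two students run five vials each on the same day with shared animals and algae, then repeat on another day. A gap between students points to handling, while both shifting together points to animals, algae or temperature. Around 10 to 15% is a reasonable target. If you can't get there, include a reference group in every run and treat run as a block in the analysis.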